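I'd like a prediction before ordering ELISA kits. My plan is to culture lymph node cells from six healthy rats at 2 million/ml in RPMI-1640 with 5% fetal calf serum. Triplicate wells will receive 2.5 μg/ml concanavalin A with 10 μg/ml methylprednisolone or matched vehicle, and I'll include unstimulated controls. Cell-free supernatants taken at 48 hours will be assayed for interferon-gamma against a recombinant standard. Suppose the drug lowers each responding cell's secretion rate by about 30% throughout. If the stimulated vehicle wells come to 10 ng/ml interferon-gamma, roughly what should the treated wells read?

Interferon-gamma in a supernatant accumulates according to both the secretion rate per cell and the number of cells secreting over time. Concanavalin A recruits T cells and drives IL-2-dependent expansion. Methylprednisolone at 10 μg/ml, roughly 27 μM, saturates glucocorticoid receptors, suppresses that activation and expansion, and causes substantial apoptosis in rat lymphocytes over 48 hours.

Your treated wells should therefore read well below the 7 ng/ml that a 30% reduction alone predicts. If they averaged a third as many secreting cells, for example, you would get roughly 2 ng/ml, and lower is plausible. Choose a kit sensitive to tens of pg/ml, pilot several dilutions, and count viable cells at harvest.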